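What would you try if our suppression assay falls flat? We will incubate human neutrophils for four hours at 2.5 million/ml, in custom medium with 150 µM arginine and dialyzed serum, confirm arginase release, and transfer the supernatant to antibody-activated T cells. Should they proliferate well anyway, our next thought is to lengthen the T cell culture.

The usual suspect is the large arginine excess in standard medium, but your recipe avoids that. Look instead at when the responders first meet the medium. An enzyme that starves cells needs a head start, or they will respond to faster signals while food remains. Four hours gives arginase very little, and a longer T cell culture could leave you wrongly concluding that it cannot suppress.

Neutrophils release a small factor that promotes T cell division within minutes. Supernatants taken during the first day can therefore outperform control medium even with high enzyme activity, and suppression dominates only after roughly 48 to 72 hours of conditioning.

So spend the extra time before the transfer. Collect at 48 and 72 hours, keep the four-hour sample for comparison, and measure arginine in all three. Verify any suppression by restoring arginine to 500 to 1,000 µM, and expect the rescued cells to overshoot control, because the stimulant is still there.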